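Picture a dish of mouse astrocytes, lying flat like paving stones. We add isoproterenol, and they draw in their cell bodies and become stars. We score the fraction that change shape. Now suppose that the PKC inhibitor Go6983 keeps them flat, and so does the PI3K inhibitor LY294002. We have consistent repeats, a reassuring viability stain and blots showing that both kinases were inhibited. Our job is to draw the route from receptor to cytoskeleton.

How many targets have we found? Possibly just one. These two drugs reportedly share an effect on L-type calcium channels. A side effect repeats faithfully, need not kill anything, and can occur while the intended kinase is fully inhibited. All our controls would miss it.

So write down each drug's known targets at your dose and circle the overlap. Then ask three questions.

First, and most important, does different chemistry give the same answer? Use an unrelated PKC inhibitor, and use wortmannin for PI3K, renewing it because it decays. If stars form while phospho-Akt stays suppressed, LY294002 was probably acting elsewhere.

Second, does blocking the overlap reproduce the effect? Titrate two classes of channel blocker, such as nifedipine and diltiazem.

Third, is activation enough? Try PMA alone, remembering that it skips atypical PKCs, and forskolin for the receptor's usual cAMP route. Neither tests necessity.

A kinase earns its arrow when independent perturbations agree. The channel must earn one too, through knockdown and calcium measurements. If your astrocytes lack functional L-type channels, that explanation is out.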